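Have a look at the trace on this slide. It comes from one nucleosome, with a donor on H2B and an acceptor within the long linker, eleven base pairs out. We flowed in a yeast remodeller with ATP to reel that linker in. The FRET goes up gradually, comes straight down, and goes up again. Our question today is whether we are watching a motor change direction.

A dye on incoming DNA has to go where that DNA goes, into a tightly wrapped core. It may get in the way, so that the DNA slips back. A sharp, repeated drop to baseline fits that picture, and you could easily mistake it for reversal.

So run a native gel. Remodel this very construct alongside unlabelled and exit-labelled ones, with the same linkers and conditions. Compare product positions, and product intensity over total nucleosome intensity. If ours does worse, these drops may be failed attempts, and we should measure steps with an exit dye and a long entry linker.

Surely the rise proves motor activity? No, binding can give you about half of it, with equally frequent resets. Record nucleosomes alone, then enzyme with nothing, with a non-hydrolysable analogue, and with ATP. Only the excess belongs to hydrolysis.

The obstruction idea comes from one enzyme and one dye position, and other groups get mixed results, so check yours. If it slides normally and resets need ATP, reversal or travel past the donor remains possible.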